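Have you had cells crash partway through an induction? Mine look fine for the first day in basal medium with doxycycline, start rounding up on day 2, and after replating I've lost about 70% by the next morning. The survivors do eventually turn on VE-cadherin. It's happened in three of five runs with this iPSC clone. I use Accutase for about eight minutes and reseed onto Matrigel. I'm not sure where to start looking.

I don't have bench experience of my own, but I'd look first at the medium before replating. Rounding on day 2 suggests the cells are already stressed, and dissociation then finishes them off.

If your basal medium is truly unsupplemented, they may be starving. Feed daily and add survival support from the start, such as insulin-containing B27, with 10 to 20 ng/mL FGF2 and 50 ng/mL VEGF. The next suspect is excessive transgene expression, so try half and a quarter of your doxycycline dose.

At replating, stop the Accutase once the cells loosen, often at three to five minutes. Pipette gently, spin at 200 g, and reseed at around 50,000 cells/cm² with 10 µM Y-27632 overnight. Keep the floating cells if they're viable.

One plate should separate these possibilities. Compare your current conditions, no doxycycline, reduced doxycycline and supplemented medium, replating one well of each and leaving a duplicate undisturbed. Death without doxycycline implicates the medium, death only with it suggests induction toxicity, and death only after replating points to handling. Check VE-cadherin too, so you don't trade conversion for survival.

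Compare starting confluence between your good and bad runs, since sparse cultures often crash. If nothing helps, test for mycoplasma and try an earlier vial or another clone.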